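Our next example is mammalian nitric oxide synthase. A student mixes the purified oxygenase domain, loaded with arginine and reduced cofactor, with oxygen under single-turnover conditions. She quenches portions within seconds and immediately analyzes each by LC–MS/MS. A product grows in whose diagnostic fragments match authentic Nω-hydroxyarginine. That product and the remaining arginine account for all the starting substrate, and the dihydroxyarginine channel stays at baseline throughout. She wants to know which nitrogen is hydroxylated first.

Ordinarily we take the singly hydroxylated product as the enzyme's first step, and the weakness of that reading is that such a compound can also come from decay. When a reaction makes Nδ,Nω-dihydroxyarginine, that product can shed a hydroxyl without any enzyme, leaving something that passes for an intermediate. In such a case, you would let the quenched, protein-free sample stand and measure it again to see what grows as the dihydroxy compound fades.

Now look at her data. The Nω isomer appears within seconds, with no dihydroxy product before it or beside it. Her samples went straight to the instrument, and all the substrate is accounted for. There is no pool of doubly hydroxylated material to break down, so a week of aging would add nothing to this assignment.

She should proceed in the normal way. She converts peak areas to concentrations with her standard curve, plots product formation alongside arginine consumption, and assigns the position from the matching fragments. Then she draws a solid arrow from arginine to Nω-hydroxyarginine, which is the established first step for this enzyme.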